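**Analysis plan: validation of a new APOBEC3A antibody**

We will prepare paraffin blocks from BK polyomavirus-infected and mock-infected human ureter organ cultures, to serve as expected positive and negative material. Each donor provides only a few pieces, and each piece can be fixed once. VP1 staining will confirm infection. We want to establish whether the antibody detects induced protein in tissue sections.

**Harvest.** Blocks will be fixed at about day 21. Day 14 tissue is rich in viral protein but nearly devoid of APOBEC3 staining, and would make a good antibody look insensitive.

**Pilot.** As cultures differ in pace, infected and mock pieces from one donor will first be fixed on days 14 and 21. They will be stained with an established APOBEC3 antibody beside a positive control. Day 21 stands if staining around extrusion sites exceeds both day 14 and mock. If there is VP1 but neither extrusion nor APOBEC3, we will try a longer culture.

**Scoring.** We will locate late foci by their nuclear inclusions, dissolving nuclei and departing VP1-positive cells. In co-labelled sections, infected cells and adjacent VP1-negative cells will be scored separately. The latter make up most responding cells, so their staining will not be dismissed as background. Cross-reaction with APOBEC3B will be checked separately, in cells expressing each protein alone.

**Decision.** We will judge the antibody only on blocks with late foci and confirmed APOBEC3 induction, counting the neighbours towards a positive result.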